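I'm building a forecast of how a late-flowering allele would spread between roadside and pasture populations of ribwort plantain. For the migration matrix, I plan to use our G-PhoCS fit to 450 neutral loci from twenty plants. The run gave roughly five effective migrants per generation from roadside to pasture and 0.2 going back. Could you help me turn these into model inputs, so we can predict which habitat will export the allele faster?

Hold off on fixing that matrix, because your forecast would inherit an asymmetry that may be accidental. Beyond roughly Nm = 1, G-PhoCS reruns can shift both rates and flip their ranking, probably because near-panmixia erases directional information.

Start with three or more differently seeded chains. Within each, multiply the mutation-scaled migration rate by the recipient's θ and divide by four to get Nm. Show them all, and never average conflicting runs. See whether FST is close to zero too.

Next, generate sequences matching your sizes, divergence and sampling, with one-way and balanced migration at Nm of 0.01, 0.1, 1, 2 and 10. Fit each repeatedly with your settings. The threshold is only loosely established, and this reveals whether your design recovers real asymmetry or manufactures it.

Unless both checks support a direction, describe gene flow as high and its direction as unresolved. Forecast under roadside-biased, pasture-biased and equal exchange at several magnitudes, dividing Nm by the recipient's effective size to get migrant fractions. If the faster exporter changes between scenarios, these data cannot identify it.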